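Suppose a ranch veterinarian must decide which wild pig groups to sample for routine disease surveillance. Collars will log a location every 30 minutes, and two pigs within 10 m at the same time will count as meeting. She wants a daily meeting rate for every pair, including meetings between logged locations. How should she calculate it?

Start with what the collars observe. For one pair in half-hour w, let R(w) be 1 if their fixes show contact and 0 otherwise.

Meetings between fixes go unseen, so fit each pig a continuous-time correlated random walk. Let P(w) be 1 if any predicted minute in that half-hour shows contact, and 0 otherwise.

Let G count windows with P = 1 and R = 0, and L count the reverse. Windows that agree cancel, so over D days:

Interpolated rate − raw rate = (G − L) / D.

Assuming that interpolation only adds contacts amounts to setting L to zero. Nothing guarantees this, because fitted tracks need not pass through the fixes. Rates do fall between some wild pig group-mates even as more pairs become connected, although how many populations this affects is unknown.

Summing across pairs lets one pair's gains mask another's losses, so calculate the difference for each pair. For negative values, confirm that both scores share their fixes, timestamps, threshold, time tolerance and D. If the deficit stands, give the veterinarian sampling priorities under both rates.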